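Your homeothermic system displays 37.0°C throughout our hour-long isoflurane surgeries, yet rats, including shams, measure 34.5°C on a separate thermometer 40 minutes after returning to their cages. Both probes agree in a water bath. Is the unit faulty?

Probably not. The probes agree, and the likeliest explanation is that the rats cool after leaving the pad. Isoflurane dilates skin vessels and suppresses heat production, and thermoregulation can stay impaired after the gas has cleared. In a cage near 21°C, a rat can lose 2 to 3°C within the first hour, sham or not. Wet fur, cold fluids and sedatives make it worse.

The other possibility is probe placement. A shallow rectal reading in the cage can be falsely low, while a control probe that slips out against the pad can hide a cold rat. Use the same marked depth for both, about 5 cm in adults, and tape the control probe to the tail.

On your next few rats, check with the separate thermometer just before stopping isoflurane, then every 15 minutes. A reading of 37°C followed by a fall confirms cooling in recovery. If it is already low, reseat the control probe, and have the unit checked if the mismatch persists.

Dry the rats, warm any fluids, and recover them in a prewarmed chamber at 30 to 32°C until they walk. Then leave the cage half on a 37°C mat for about six hours, since walking can return before thermoregulation does. Recheck 30 minutes after removing heat and again the next morning. If they cool again, extend the warming and review any sedating drugs. Record the change, because a 2.5°C drop could have affected earlier results, even if all groups cooled equally.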